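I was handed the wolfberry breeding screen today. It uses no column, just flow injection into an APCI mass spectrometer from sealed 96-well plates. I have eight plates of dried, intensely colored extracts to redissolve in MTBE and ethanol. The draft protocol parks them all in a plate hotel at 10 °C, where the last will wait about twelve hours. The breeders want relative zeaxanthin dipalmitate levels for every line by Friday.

What worries me is the wait. A diester this greasy can dissolve at my bench and then creep out of solution when cooled, MTBE notwithstanding. At something like a tenth lost per hour, my last plates would lose most of their signal, and I would probably blame a dirty source.

So I will set both the hotel and the sampler to 20 °C. Oxidation can be handled with 0.1–0.2% butylated hydroxytoluene. I will keep the plates dry at −20 °C until needed, then dissolve in one volume of MTBE, add two of ethanol, filter, and reseal.

Crystallization is only the probable explanation, and I cannot assume wells behave like vials. First I will dispense my richest extract into sealed wells and inject one at loading and another every hour for twelve hours. Regressing signal on time gives me percent hourly drift as 100 × slope / intercept.

If the diester sinks, I will warm, mix, and reinject. Recovery would tell me to dilute or add MTBE. Once the trend is flat, I can measure scatter and start screening.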